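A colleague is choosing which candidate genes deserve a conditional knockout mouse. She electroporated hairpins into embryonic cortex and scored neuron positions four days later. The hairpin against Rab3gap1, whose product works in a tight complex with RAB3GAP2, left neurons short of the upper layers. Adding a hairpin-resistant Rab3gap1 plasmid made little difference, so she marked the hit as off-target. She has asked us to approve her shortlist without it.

Dropping a hit when its cDNA fails to rescue is standard practice, but it assumes that the added protein works. RAB3GAP1 and RAB3GAP2 stabilize each other. Although RAB3GAP2 was never targeted, there may be too little to support the added subunit, so the shortlist could be losing a real gene.

Hold the decision until she has tried resistant Rab3gap1 together with Rab3gap2, under the same promoter. Beside that group, she needs a non-targeting control and the hairpin with empty vector and with each subunit singly. She should also express the partner and the pair without knockdown to reveal overexpression effects. She should try several Rab3gap1 doses with the partner present, then compare each rescue with both knockdown and control.

If only the pair restores positioning, the gene belongs on the shortlist, particularly if Rab3gap2 knockdown causes a similar defect. Direct evidence for this kind of rescue failure is narrow, so she should also check whether RAB3GAP2 increases soluble RAB3GAP1 on a blot. For now, the entry should read "unresolved."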